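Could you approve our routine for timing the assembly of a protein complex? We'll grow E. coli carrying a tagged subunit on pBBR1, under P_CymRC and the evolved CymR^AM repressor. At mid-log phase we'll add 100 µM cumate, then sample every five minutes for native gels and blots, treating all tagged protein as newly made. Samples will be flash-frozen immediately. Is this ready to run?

Assembly continuing while samples wait is the obvious concern, and immediate freezing takes care of the wait.

Your clock, though, assumes silence from a switch that has been made more responsive. Such gains can come at the expense of repression, allowing product to accumulate before the experiment starts. CymR^AM behaves this way on pBBR1 in E. coli. Subunits made during earlier growth would have had time to assemble, so complexes in your first samples could make assembly look faster than it is.

I'd change the plasmid first. The extra leak comes from S110G and A171V, so revert both, to serine 110 and alanine 171. Leave P_CymRC and the rest of the codon-optimized gene alone, because that combination is tighter than even the canonical circuit. Recheck your dose over a range up to about 200 µM, since the revertant needs more cumate. Then blot a sample taken just before induction, and include that sample in every time course.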